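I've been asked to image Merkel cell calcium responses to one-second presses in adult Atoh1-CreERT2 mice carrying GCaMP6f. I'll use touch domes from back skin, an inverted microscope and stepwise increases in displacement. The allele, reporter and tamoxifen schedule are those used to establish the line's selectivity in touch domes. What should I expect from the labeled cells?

One marker will decide what I call a Merkel cell. That goes wrong when a marker is carried into surroundings containing other cells that share it. In palate and gingiva, this very driver can label mostly non-Merkel cells that also respond to compression. There I'd choose VGLUT3-Cre, check it against keratin 8 and analyze single cells.

But I'm working in touch domes, under the conditions in which selectivity was established, so I'm extending the label to nothing new. Merkel cells are mechanosensitive, and I expect calcium rises in at least some once the press is strong enough. I'll induce as usual, register the images and measure each touch dome cell against its baseline, but since this driver can label some non-Merkel cells even in epidermis, I'll confirm with keratin 8 before reporting Merkel cell responses.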